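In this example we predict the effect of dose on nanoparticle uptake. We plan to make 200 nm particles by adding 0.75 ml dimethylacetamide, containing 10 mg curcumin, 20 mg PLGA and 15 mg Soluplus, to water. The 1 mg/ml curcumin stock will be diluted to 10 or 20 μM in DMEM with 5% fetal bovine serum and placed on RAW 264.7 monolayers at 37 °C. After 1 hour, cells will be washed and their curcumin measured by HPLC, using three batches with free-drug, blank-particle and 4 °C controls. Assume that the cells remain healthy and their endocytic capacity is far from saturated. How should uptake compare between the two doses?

Your doses correspond to about 3.7 and 7.4 µg/ml curcumin. Because they come from one stock, doubling the dose doubles the particle number, and with endocytosis unsaturated, uptake should follow that number.

Aggregation in medium could disturb this if the higher dose formed substantially more clumps that settled onto the cells. However, the suspension is dilute, Soluplus provides steric stabilisation, and serum protein is in large excess at both doses. The particles should acquire similar protein coats, which may change absolute uptake but should have little effect on the ratio within an hour.

It also matters that HPLC detects curcumin regardless of how it arrived. Drug released into serum and then absorbed, or particles stuck to the surface, would give a signal even if no particles were internalised. Those contributions could be appreciable, but they should also scale roughly with dose, so they limit the mechanistic claim without changing the prediction. Your free-drug and 4 °C controls will help size them, bearing in mind that cold slows passive entry too, and the blank particles will reveal any interfering peak.

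You should expect roughly twice as much cell-associated curcumin at 20 µM as at 10 µM, with about the same percentage of the applied dose taken up. The design is suitable for that comparison, although the doubling alone would not prove endocytosis.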